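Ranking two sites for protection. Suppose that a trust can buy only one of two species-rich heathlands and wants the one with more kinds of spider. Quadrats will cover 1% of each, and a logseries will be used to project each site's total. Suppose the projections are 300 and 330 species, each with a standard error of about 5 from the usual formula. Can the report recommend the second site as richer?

Recalculate both errors before ranking the sites. The usual formula is Fisher's variance, and at this sampling fraction the true standard error is around three to five times as large, even for a perfect logseries. Errors of 15 to 25 would leave a 30-species gap well within chance.

For each heath, take the species count s, spider count n, quadrat area a and site area A.

1. Find α from s = α ln(1 + n/α), and let ω = aα/n.
2. Obtain S = α ln(1 + A/ω), U = S − s, x = a/(a + ω) and X = A/(A + ω).
3. Compute the area-based variance, V ≈ U + (U/α − X + x)² × α/(s/α − x), which matches the real error under the logseries.
4. For independent surveys, compare the gap with 1.96√(V₁ + V₂).

This comparison assumes a logseries at both sites and makes no allowance for a wrong abundance model. If the gap falls below that threshold, report the ranking as unresolved and choose on other grounds.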